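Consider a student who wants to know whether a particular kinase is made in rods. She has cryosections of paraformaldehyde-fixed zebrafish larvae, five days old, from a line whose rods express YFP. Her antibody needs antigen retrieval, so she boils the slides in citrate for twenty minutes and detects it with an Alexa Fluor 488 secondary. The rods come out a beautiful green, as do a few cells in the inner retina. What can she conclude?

Most of us would score those rods as positive, reasoning that boiling destroyed the reporter. Boiling can indeed quench GFP. But rod YFP can survive it, as can DsRed, and both can withstand lithium borohydride bleaching too. YFP shows up in the 488 channel, so it could supply all of her rod signal. Expression in rods is undetermined. The inner cells lack the reporter and may be truly stained, if the antibody is specific.

She should repeat the stain with a far-red secondary and keep YFP as her rod marker, or stain non-transgenic siblings. She can believe the new signal only if it disappears without the primary. For transgenic sections, that control must come from the same line, since wild-type tissue has no YFP to reveal.

The evidence for survival is qualitative and laboratories disagree, so check your own line. Photograph unstained sections before and after boiling, at your staining exposure, beside a boiled non-transgenic sibling. Green becomes available only when the reporter has fallen to that sibling's background.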